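A polymerase screen is meant to find enzymes that make plenty of RNA. For convenience, everyone uses the buffer of the familiar T7 enzyme, a little above neutral pH. But some candidates thrive a little below neutral, and the screen rejects them. Whenever you adopt a default, you also adopt the preferences of whatever it was designed for.

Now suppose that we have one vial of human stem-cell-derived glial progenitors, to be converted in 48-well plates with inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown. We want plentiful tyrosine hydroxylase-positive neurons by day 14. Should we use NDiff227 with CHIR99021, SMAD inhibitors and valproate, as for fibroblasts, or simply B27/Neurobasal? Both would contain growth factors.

Notice that the first option earned its reputation with other material, so it may sit far from what ours needs. Think of the glia as the unfamiliar polymerase, and that medium as the T7 buffer. A poor yield would cost us our vial and persuade us that glia convert badly.

The analogy cannot tell you which medium wins, so you need to learn this part. Glial progenitors give roughly twelvefold higher efficiency in the second. Fibroblasts benefit from CHIR99021, but here it hurts, and the base matters too. So start doxycycline at 2 µg/mL the day after transduction and maintain it. On day 3, switch to B27/Neurobasal with growth factors, and add none of the cocktail.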